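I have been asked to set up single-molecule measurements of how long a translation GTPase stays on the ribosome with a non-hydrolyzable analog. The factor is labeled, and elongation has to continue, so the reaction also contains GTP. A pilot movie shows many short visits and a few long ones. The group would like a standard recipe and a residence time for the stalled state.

What actually ends a long visit? The factor might leave with analog still in its pocket. Alternatively, the analog might slip out while the factor remains, letting GTP enter and be hydrolyzed. In that case, every recapture of analog extends the wait, and my recipe sets the answer. Bacterial EF-G with GDPNP seems to behave this way, with stalls lengthening severalfold in analog-rich mixtures. The evidence is indirect, and my enzyme needs its own test.

First, I will choose analog:GTP ratios R of 0.1, 0.5 and 3, holding the summed concentration fixed, and include a control without analog.

Second, I need a time budget. Simple competition gives τ ≈ τ0(1 + aR), with τ0 the analog's mean stay in the pocket and a its relative capture efficiency. Taking a = 1 predicts nearly a fourfold spread. That is only a planning guess, so I will scale from the pilot and double the longest estimate.

Third, the dye should last about ten times that long. Failing that, I will measure the bleaching rate and subtract it from the observed departure rate. Movies will run for several minutes, with cut-off events entered as censored.

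Fourth, if I have a stepping signal, I will analyze productive visits separately, since brief unproductive ones dilute the slow population.

Fifth, I will maximize the likelihood for p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast) independently at every ratio. This matters most, because a shared τslow assumes the answer.

Sixth, I will plot the slow fraction f and τslow against R. Rising f with flat τslow fits an intrinsic lifetime. If both rise, I will favor exchange and attach a ratio to every lifetime, after checking for signal gaps that might indicate a change of protein.

Finally, the standard recipe will be whichever mixture delivers the most complete long events in a movie.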